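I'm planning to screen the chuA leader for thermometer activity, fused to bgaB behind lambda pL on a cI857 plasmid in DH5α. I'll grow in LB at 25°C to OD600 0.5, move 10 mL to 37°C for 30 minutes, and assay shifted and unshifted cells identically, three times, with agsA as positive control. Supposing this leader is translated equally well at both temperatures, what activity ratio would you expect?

Let's write activity as roughly the amount of mRNA, times translation per message, times the yield of active enzyme. We are supposing that the leader contributes no temperature dependence, so we only get a ratio of one if everything else cancels between the tubes.

The promoter is where that fails. cI857 is itself a temperature sensor. At 25°C it represses pL tightly, while at 37°C it is partly inactivated, with full induction around 42°C. Our unshifted cells therefore make very little message, and our shifted cells get 30 minutes of substantially derepressed transcription. Even partial induction is large against such a low baseline. Assaying both samples identically cannot cancel a difference that arose in the cultures.

We also have generally faster transcription and translation at 37°C, perhaps twofold in rate. Normalizing to cell density absorbs some of that, and thermostable BgaB gives us little reason to expect a large folding effect. This could add a modest increase, but repressor inactivation should dominate. The agsA control won't separate these effects, because it will rise with the promoter whether or not its own thermometer works.

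So we should expect a 37°C to 25°C ratio well above one, roughly several-fold to tens of fold, even with a completely temperature-indifferent leader. The exact figure depends on basal leakiness and how quickly the sample warms, and it could easily pass for a positive result. To test the leader, we should put an unstructured, non-thermometer leader through the same shift and divide the chuA ratio by its ratio, ideally also measuring bgaB mRNA. Under your supposition, that corrected value would be about one. Better still, we can use a promoter without a temperature-sensitive repressor, such as arabinose-induced pBAD, keeping the same negative control.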